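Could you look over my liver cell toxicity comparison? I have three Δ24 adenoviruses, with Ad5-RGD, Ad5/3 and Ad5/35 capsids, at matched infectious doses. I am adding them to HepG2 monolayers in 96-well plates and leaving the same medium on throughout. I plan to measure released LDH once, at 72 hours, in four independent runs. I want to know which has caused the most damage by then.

Your single endpoint is fine. Intravenously dosed mice need bleeds at about 12 and 48–72 hours, because enzymes accompanying early Kupffer cell death can clear from blood before expression-linked injury appears. Your monolayers have no Kupffer cells or circulation, and released LDH accumulates in the medium.

Include vehicle and fully lysed wells, and calculate percentage cytotoxicity as 100 × (sample − vehicle)/(lysed − vehicle). Compare run means by one-way ANOVA with Tukey's test. Mouse liver findings vary between labs, so check separately before extending your ranking to animals.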